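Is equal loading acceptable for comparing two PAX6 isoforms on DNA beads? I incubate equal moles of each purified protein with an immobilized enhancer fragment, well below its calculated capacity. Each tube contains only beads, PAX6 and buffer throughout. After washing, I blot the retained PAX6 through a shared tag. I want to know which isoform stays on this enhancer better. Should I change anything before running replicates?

Equal molar loading is right for your question, so go ahead.

Matched inputs can mislead when the bound factor serves as bait for coactivators in nuclear extract. There, coactivator recovery can peak and then decline as factor increases, even with spare DNA capacity and with unbound factor removed beforehand. This has limited evidence behind it, but it is a reason to choose each isoform's input by titrating recruitment of a known coactivator through the whole procedure.

Your tubes hold only beads, PAX6 and buffer, and you measure PAX6 itself. There is no coactivator recruitment to suppress. Giving the isoforms different inputs would simply confound the comparison you want.

Keep the DNA amount, volume, incubation and washes identical. Include a fragment with the binding site disrupted to measure nonspecific sticking, and run input samples beside the eluates within the blot's linear range. For each isoform, calculate (enhancer signal − disrupted-site signal) / input signal, correcting for the fractions loaded. Repeat independently and report the result as retention under your wash conditions.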